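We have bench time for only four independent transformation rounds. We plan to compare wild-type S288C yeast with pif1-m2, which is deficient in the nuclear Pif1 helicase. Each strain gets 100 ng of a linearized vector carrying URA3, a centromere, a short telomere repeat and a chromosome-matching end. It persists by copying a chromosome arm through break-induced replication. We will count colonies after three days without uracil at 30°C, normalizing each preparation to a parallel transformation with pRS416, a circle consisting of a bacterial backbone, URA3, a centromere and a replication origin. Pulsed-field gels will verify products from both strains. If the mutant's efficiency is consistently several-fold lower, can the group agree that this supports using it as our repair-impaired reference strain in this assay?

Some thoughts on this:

Fewer colonies could simply mean that the mutant takes up DNA or survives transformation less well. The parallel pRS416 transformation measures those effects in the same cell preparation, with the same marker and selection. Because the circle has its own origin and needs no repair, dividing by its yield removes general differences in competence without removing the break-induced replication defect. Nuclear Pif1 is not essential for maintaining such a plasmid, and any modest loss of control colonies would raise the mutant's normalized efficiency, making the comparison conservative.

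Pif1 also restrains telomerase, so the mutant adds telomeres to broken ends more readily. Some vector molecules might therefore survive without copying the chromosome arm. That route would add mutant colonies and shrink the apparent defect, so it would not readily explain a several-fold decrease. The pulsed-field gels can also distinguish a full-length chromosome fragment from a short healed vector or a recircularized product.

Slow growth could hide colonies at three days, particularly if mitochondrial function were lost. The pif1-m2 allele preserves the mitochondrial form of the protein, however, and grows close to normally. It retains some nuclear activity, but a reference strain only needs a reproducible impairment. A reduction would also fit the established role of Pif1 in sustaining long-range DNA synthesis during this kind of repair.

Four rounds are few, so the size of the effect matters. If the natural logarithm of the mutant-to-wild-type ratio had a standard deviation of 0.4 between rounds, for illustration, its standard error would be 0.2. With three degrees of freedom, the 95 percent interval would span a factor of about 1.9 either way. A fourfold reduction would then lie between roughly twofold and eightfold, comfortably excluding no difference.

The group can agree with good confidence that a consistent, several-fold reduction, with the products verified, supports using pif1-m2 as the repair-impaired reference in this assay. The four rounds can proceed as designed.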